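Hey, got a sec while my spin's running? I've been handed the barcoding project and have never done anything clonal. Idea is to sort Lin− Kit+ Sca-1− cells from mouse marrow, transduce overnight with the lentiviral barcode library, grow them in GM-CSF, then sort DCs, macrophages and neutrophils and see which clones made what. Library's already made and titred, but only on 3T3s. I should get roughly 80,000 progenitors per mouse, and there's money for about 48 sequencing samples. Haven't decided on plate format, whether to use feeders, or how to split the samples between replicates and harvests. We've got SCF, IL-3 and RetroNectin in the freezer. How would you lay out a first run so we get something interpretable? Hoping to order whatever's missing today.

I'd run three mice separately, without feeders, harvesting on day 7 and again around days 16 to 21. Your gate mixes monocyte-DC progenitors (MDPs), whose DCs peak by about day 7, with granulocyte-monocyte progenitors (GMPs), whose DCs peak after the second week. Day 7 alone would wrongly score slow clones as making no DCs.

First do a pilot without sequencing, because 3T3 titres overestimate progenitor transduction. Try a few virus doses, read the reporter (assuming there is one) at 72 hours, and check that all three lineages appear. Aim for 10 to 15% positive so most clones carry one barcode. The late peak may vary, so count DCs on days 7, 14, 17 and 21.

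Transduce about 20,000 cells per mouse overnight on RetroNectin in non-treated 96-well plates, in serum-free medium with 50 ng/mL SCF. Skip IL-3, which can shift output. That gives 2,000 to 3,000 marked founders, so you want at least 100 times as many barcodes, reasonably evenly represented. Use fewer cells if the library is smaller.

Wash and move into 24-well plates in RPMI with 10% FBS and 20 ng/mL GM-CSF, keeping SCF for the first three days. On day 3, split each culture into sister wells, one per harvest. For one mouse, add a second day 7 well to see whether clones repeat their fate. Feed every two days without discarding cells, and expand to stay below a million per mL.

Harvest both loose and adherent cells. Sort reporter-positive Ly6G+ neutrophils (day 7 only), then Ly6G− CD11c+ cells into MHC II-high CD115− DCs and MHC II-intermediate CD11b-high CD115+ macrophages, since both express CD11c. Record cell counts and halve each lysate before PCR. Three mice, five populations (three early, two late) and two PCRs make 30 samples. Use six more for the extra well, six for each main well's remaining cells, and six for duplicate plasmid library, untransduced and water controls.

Keep barcodes found in both PCR halves, and set your lineage threshold above the contamination seen on re-running sorted cells. Combine both harvests before calling fates. Expect many single-lineage clones, as these progenitors are largely committed. If neutrophils are scarce, bring the first harvest forward or add G-CSF, and save a fuller time course for run two.

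Today, order enough GM-CSF for three-week cultures, serum-free medium, non-treated plates, missing antibodies, a viability dye, a low-input DNA kit, high-fidelity polymerase and indexed primers.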